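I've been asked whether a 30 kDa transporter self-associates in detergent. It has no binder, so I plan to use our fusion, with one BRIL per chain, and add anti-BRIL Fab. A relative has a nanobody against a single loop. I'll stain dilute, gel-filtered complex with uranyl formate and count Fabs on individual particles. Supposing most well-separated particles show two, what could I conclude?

I'll be learning about a small protein through something fastened to it, and fastenings can flex. If images are superimposed on the appendage, flexing washes out the protein. That is probably why BRIL can fail to deliver side chains where grafting a relative's loop, then adding its nanobody and a universal Fab, succeeds.

My fusion may bend just as much. But the damage comes through averaging, and I am counting on single particles. A Fab that tilts is still one Fab, and each chain offers only one site. Two Fabs would therefore mean at least two chains in the particle, whatever their angles. I'll keep the existing fusion and tally the particles, and if pairs predominate, I'll report that this construct associates under these detergent conditions.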